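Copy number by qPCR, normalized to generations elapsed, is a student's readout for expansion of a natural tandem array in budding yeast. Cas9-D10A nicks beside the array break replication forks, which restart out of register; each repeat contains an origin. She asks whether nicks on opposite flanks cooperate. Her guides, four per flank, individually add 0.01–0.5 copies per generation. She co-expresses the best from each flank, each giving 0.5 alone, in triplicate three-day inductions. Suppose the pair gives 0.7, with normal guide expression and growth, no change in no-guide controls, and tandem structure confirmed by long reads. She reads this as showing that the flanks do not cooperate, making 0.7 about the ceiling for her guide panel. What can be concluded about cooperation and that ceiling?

The measurement itself looks credible. Normal guide expression argues against one guide being lost, normal growth and normalization address differences in generations, and the controls and long reads support real, nick-dependent tandem expansion. If the triplicates are tight enough to separate 0.7 from the additive expectation of 1.0, this pair is less than additive.

The question is whether that extends to the flanks in general. She chose the two guides that work best alone, which are also those most likely to be approaching a shared limit. A fork must meet a nick, break and restart out of register, and each S phase offers limited opportunities. If either guide already uses most of them, adding the other would achieve little even if the flanks could assist one another. Two weak guides would have much more room to reveal cooperation.

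Might 0.7 still be the ceiling, then? That requires the best single guides to make the best pair. Yet origins within the array send forks toward both flanks, so both ends can break in the same cycle, and a fork restarted from one side may meet the nick on the other. This could prolong copying, cut it short or favor deletion, and qPCR reports only the net gain. The outcome may depend on the strand, position and timing of each nick. A guide that is weak alone because its breaks are repaired in register might become productive with a partner. Nothing measured shows that this happens, but neither single-guide rankings nor one pair out of sixteen excludes it.

She can conclude only that this pair shows no greater-than-additive gain under these conditions. Both the absence of cooperation and the ceiling remain unestablished. She should run all sixteen cross-flank pairs alongside the eight single guides, comparing each pair with the sum of its singles and with 0.7.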